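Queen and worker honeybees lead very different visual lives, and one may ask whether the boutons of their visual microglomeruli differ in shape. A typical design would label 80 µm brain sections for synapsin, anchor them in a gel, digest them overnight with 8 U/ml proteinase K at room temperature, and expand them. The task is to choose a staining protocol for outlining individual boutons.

Outlining boutons requires good signal, and expansion generally weakens it. The customary single staining assumes that digested tissue offers antibodies little to bind. Nevertheless, a second application improves the signal, although the case for it remains anecdotal. Stain before gelation as usual, then repeat both antibodies between digestion and expansion: 3c11 at 1:50 and secondary at 1:250, each for two days at 4 °C. Try one worker brain first, with once-stained and no-primary comparisons, matched imaging and correction for expansion. Restain both castes if specific signal rises, and stain once if it does not.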